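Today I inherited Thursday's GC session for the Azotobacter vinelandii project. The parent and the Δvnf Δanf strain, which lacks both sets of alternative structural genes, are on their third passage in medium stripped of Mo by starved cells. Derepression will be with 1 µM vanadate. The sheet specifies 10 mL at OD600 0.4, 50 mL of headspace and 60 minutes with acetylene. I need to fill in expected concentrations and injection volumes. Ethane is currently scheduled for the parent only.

My first instinct is to write zero for the mutant, since its remaining enzyme normally needs Mo. But the deletions leave vanadium cofactor synthesis intact, and this strain accumulates plenty of NifDK, which may accept FeV-co. I should budget for the parent's output in both sets of bottles.

I will use a planning rate of 1.7 nmol/min/mL at OD600 1. Multiplying 25 by rate, density, culture volume and minutes, then dividing by headspace volume, gives 25 × 1.7 × 0.4 × 10 × 60 / 50, or about 200 ppm ethylene. At 0.6%, ethane would be around 1.2 ppm.

Both strains therefore get 50 µL injections for ethylene and 500 µL injections for ethane, on Porapak N at 60°C. I need to be able to see 0.6 ppm ethane before recording it as absent. Measuring it only in the parent would tempt me to call it a signature of Vnf protein, although the mutant can make it too.

Cell-free bottles will supply my zero. These estimates have little replication behind them, so I will pilot one bottle per strain first.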